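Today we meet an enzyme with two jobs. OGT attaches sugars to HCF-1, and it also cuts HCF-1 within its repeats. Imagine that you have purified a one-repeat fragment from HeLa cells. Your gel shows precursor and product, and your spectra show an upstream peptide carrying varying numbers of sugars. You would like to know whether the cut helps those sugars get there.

Your instinct is to mutate the glutamate at the cut. But OGT still docks, now more tightly, and probably gets stuck. Glycosylation drops, and you wrongly credit cleavage. We infer that trap from test-tube binding, which you can check with UDP-GlcNAc present.

So remove the foothold. Keep the glutamate and turn threonines 17, 19, 21 and 22 into alanines. Separately, delete the repeat. OGT can still reach the upstream region directly. If neither protein is cut, yet both carry the normal sugar pattern, the cut contributes little.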